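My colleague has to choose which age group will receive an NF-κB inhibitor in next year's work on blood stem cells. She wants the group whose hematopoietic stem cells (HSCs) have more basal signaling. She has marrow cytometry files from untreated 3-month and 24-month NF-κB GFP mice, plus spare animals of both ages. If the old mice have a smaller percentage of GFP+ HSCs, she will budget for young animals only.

That rule could exclude the very group she wants. In one NF-κB GFP line, aging lowers the GFP+ percentage of HSCs, although endogenous indicators of basal signaling, measured separately, go up. A percentage records only how many gated cells clear a threshold, which need not reflect their average activity.

Before budgeting, she should use the spare animals to compare Il6 mRNA and surface IL-6R and TLR4 in fresh HSCs, along with phospho-p65 in the wider stem and progenitor (LSK) pool. These need to be weighed together, because the first three have other regulators and the makeup of the LSK pool shifts with age.

She should also find out how her own reporter behaves. She can record percent GFP+ while sorting total HSCs at each age, then assay several NF-κB target transcripts, Il6 among them, in the collected cells. Opposing age trends would show that her existing files cannot settle the choice.

My recommendation is to hold the animal order and assign the inhibitor to whichever age the endogenous panel ranks higher.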